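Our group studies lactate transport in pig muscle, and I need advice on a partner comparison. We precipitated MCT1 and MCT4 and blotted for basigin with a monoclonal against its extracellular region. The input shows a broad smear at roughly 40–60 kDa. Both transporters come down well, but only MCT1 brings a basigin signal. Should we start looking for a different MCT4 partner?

That broad smear suggests many glycosylated forms of basigin, and your monoclonal might miss those accompanying MCT4. This is only a possibility, but the input band cannot exclude it. Before searching elsewhere, split both eluates across blots using two antibodies to well-separated epitopes away from likely glycosylation sites, such as the cytoplasmic tail and an unglycosylated extracellular stretch. Include input and IgG lanes. If both repeatedly exceed IgG with MCT4, basigin is associated. Report no detectable association only if every probe stays negative.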